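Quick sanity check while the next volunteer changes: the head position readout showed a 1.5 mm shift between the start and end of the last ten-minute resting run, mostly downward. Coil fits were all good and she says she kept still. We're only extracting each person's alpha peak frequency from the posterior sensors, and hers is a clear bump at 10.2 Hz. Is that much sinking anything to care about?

No, 1.5 mm over ten minutes is very good, so keep the run. People commonly sink a little as their neck relaxes and the cushion compresses, even when they feel perfectly still, and a typical tolerance is about 5 mm.

A shift that small can slightly change the amplitude at the sensors, but it won't move the alpha frequency. With good coil fits and a clear peak, you need neither movement correction nor a repeat. Write down 10.2 Hz, note the shift in the log, and bring in your next volunteer.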